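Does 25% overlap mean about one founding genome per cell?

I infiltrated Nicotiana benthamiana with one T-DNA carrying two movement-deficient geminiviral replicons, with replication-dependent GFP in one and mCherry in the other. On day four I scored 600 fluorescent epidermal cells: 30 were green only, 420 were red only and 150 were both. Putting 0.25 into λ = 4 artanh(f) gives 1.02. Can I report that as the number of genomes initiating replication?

Your red-only cells outnumber your green-only cells fourteen to one. The formula you used requires equal colour shares, which would make those classes about the same size. Replicons that arrive on one T-DNA can still start replicating at very different rates, and the resulting shortage of doubles looks like a narrow bottleneck.

Estimate each colour from how often it appears among cells expressing the other:

Green mean = ln(1 + both/red-only) = ln(1 + 150/420) = 0.31.

Red mean = ln(1 + both/green-only) = ln(1 + 150/30) = 1.79.

Their sum is λ = 2.1, twice your figure, with green supplying about 15% of founders. Report both numbers, along with the mean per fluorescent cell, λ/(1 − exp(−λ)) = 2.4.

Redo this for each repeat, since the share can shift, and bootstrap whole leaves for an interval. Those 30 green-only cells limit your precision. The calculation assumes independent Poisson founders, which one sample cannot test, so see whether λ holds with separate plasmids and a tenfold dilution.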